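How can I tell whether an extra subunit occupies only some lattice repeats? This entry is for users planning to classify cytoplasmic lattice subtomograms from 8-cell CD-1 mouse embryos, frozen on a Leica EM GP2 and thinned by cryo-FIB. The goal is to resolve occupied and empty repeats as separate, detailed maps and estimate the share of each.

Likely obstacle: Classification needs plentiful, clear particles, and whole embryos supply fewer lamellae and weaker contrast than isolated blastomeres. Their heavier cryoprotectant load is a suspected cause of the contrast gap, but milling and imaging hardware may contribute much of it.

Remedy: Dissociate zona-free embryos and use 2.33% each of DMSO and ethylene glycol, which reliably vitrifies single blastomeres. The customary 7.5% is triple their requirement, an excess that ice checks miss. Allow 3 minutes at 1.75% each in KSOM, then 3 at 2.33%. Freeze the cells well spaced, mill automatically, and classify those particles.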